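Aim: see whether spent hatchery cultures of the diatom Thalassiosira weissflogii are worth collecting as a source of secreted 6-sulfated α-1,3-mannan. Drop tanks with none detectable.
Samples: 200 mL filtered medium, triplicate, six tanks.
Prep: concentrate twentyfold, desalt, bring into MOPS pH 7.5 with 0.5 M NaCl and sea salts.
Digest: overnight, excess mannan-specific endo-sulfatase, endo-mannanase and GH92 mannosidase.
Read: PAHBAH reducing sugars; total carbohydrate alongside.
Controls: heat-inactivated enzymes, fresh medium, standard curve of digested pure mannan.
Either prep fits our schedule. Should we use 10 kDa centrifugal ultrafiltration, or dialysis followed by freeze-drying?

A polymer well above 10 kDa should be retained by either prep, and both remove salts and small sugars that would disturb PAHBAH. Ultrafiltration can lose material on a fouled membrane, while freeze-drying can leave material that redissolves poorly. Neither has a decisive advantage, although ultrafiltration concentrates and exchanges buffer in one device.

The larger difference is between the samples and the standard. The standard is pure mannan, whereas spent hatchery medium contains other polysaccharides, proteins and humic material, which both preps will concentrate up to twentyfold along with the target. Other sulfated polymers could bind or inhibit the enzymes, and because the three act together, blocking the sulfatase alone could suppress most of the signal. Excess enzyme, overnight digestion and 0.5 M NaCl reduce that risk but do not exclude it. The standard also appears to skip the prep, so it cannot reveal losses there.

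Heat-inactivated enzymes account for reducing sugars already present, and fresh medium accounts for background from the medium itself, so false positives are reasonably well covered. Neither control shows that mannan would be detected in a spent sample. Total carbohydrate cannot settle it either, since a high total with no enzymatic release fits both an unrelated polysaccharide and an inhibited digest. That ambiguity matters because a negative result gets a tank dropped, and the tanks richest in secreted material could be the most inhibited.

Use ultrafiltration, and add one extra aliquot per tank, spiked before concentration with pure mannan at about the lowest level worth collecting. If the spike is largely recovered and the unspiked samples show nothing, drop that tank. If recovery is poor, keep the tank undecided and use anion exchange to separate the mannan from interfering material, trusting a negative only once the spike comes through.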